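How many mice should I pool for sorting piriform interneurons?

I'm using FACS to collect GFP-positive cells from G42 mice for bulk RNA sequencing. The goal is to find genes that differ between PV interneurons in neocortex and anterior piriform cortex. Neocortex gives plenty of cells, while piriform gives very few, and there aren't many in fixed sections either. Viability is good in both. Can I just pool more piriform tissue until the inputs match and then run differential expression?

Pooling will fix the yield, but you may be collecting a different cell type. G42 labels only a subset of interneurons, and the subset changes with region. Its neocortical cells are fast-spiking, whereas its piriform cells are adapting, with resistance around 450 MΩ, 1 ms spikes and a ceiling near 70 Hz. Local PV-Cre cells are fast-spiking. Your sorter follows the same fluorescence that guides a patch pipette, so your supposed regional genes could reflect cell identity.

I would work in this order.

1. Count labeled cells by layer alongside a PV-Cre reporter or PV immunostaining. Expect G42 cells to be several times less dense and mostly in deep layer 3 or the endopiriform area.
2. Have someone patch the piriform GFP cells. Divide the desired voltage deflection by resistance to choose steps, which means about 5–10 pA for passive responses and 10 pA around rheobase. Acquire at 20 kHz, and faster for fast-spiking cells.
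3. Include neocortical GFP cells from those same slices. Normal fast spiking makes tissue damage an unlikely reason for any difference.
4. Add piriform PV-Cre cells as the local standard. Take resistance, time constant, rheobase, half-width, maximum rate, sag, last/first interspike interval ratio and interval variability, z-score each, and use Ward's clustering. If G42 falls apart from that standard, it cannot stand in for the PV class.
5. Stain G42 sections for PV and score the overlap. It remains unclear whether these piriform cells express it.

For your stated question, sort from a PV-Cre reporter in both regions, and set the pool size from a pilot yield with that line. The large majority of its piriform cells are PV-positive.

The G42 evidence is thin and comes from young mice, so check at your age. Also, low yield is only a warning: the somatostatin line GIN is sparse in piriform yet remains regular-spiking.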